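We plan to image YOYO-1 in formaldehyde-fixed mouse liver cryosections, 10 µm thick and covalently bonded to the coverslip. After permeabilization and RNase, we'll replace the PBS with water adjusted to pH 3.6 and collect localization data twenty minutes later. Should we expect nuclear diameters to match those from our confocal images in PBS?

**Best answer:** Sections floating off would be the usual concern, but yours are bonded down.

What I'd question is comparing sizes across an abrupt change of solution. Fixed material can still deform, and salt concentration alone won't tell you which way.

Your nuclei may well come out smaller. In cultured human cells, fixed nuclei given that treatment lose about 40% of their volume within ten minutes, or about 16% in diameter if contraction is uniform. The reason is unknown and tissue may differ, but you could mistake shrinkage for the benefit of sharper resolution.

Lowering pH over hours preserves those cultured nuclei much better and improves the localizations. Try sealing sections in fresh PBS plus 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Expect three to five hours to approach pH 3.7, but monitor a spare section. To settle it for liver, take confocal stacks of the same nuclei before and after each treatment, and look for unchanged volumes with the slow one.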